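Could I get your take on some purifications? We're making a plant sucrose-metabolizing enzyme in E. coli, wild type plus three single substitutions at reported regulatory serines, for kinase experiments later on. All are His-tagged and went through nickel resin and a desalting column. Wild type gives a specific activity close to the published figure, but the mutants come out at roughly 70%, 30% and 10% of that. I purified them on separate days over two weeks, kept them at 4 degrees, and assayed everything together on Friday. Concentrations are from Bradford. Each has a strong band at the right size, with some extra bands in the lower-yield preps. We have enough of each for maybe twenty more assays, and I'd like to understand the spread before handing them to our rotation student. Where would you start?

I'd start by plotting activity against purification date and measuring how much of each prep is really your enzyme. Storage and purity could explain much of this spread, so I wouldn't attribute it to the serines yet.

1. If the oldest preps are weakest, suspect decay at 4 degrees. Spin an aliquot of each for 10 minutes at top speed to remove aggregates, then remeasure protein and activity. Reassay a week later to see whether they are still declining.

2. Bradford counts contaminants, so dirtier preps look less active. Run about 2 µg of each on a Coomassie gel beside BSA standards and recalculate using only the full-length band. With a strong main band, this could explain 70%, but hardly 10%. An anti-His blot can identify tagged fragments, and size exclusion should improve purity.

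3. A substitution may really impair folding or catalysis, especially if its yield was also low. Size exclusion or a thermal shift assay would help reveal misfolding, and expression at 16 to 18 degrees may reduce it.

Before the handover, I'd remake all four in parallel, assay them that day, and flash-freeze single-use aliquots in 10% glycerol for storage at minus 80, testing one after thawing. A deficit that survives two fresh preps is probably real, and the student should then compare each protein with its own no-kinase control. A nearly dead mutant can't tell you much about regulation, so if one is an alanine substitution, try glutamine at that site. It also blocks phosphorylation but is polar and may be better tolerated, which you'd need to confirm by measuring basal activity.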